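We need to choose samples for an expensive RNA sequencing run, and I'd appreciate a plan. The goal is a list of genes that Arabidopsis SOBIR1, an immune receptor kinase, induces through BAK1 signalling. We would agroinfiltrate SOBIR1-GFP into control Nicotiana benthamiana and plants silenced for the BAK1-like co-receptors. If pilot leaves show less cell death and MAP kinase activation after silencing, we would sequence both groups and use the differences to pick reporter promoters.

A list drawn straight from that comparison could credit BAK1 signalling with genes that merely track receptor dose. In N. benthamiana, this silencing reduces the amount of transiently overexpressed SOBIR1 as well as its outputs, and the share of the weakening due to receptor loss is unsettled.

Make the pilot measure protein. Co-express an unrelated GFP-tagged membrane protein of another size, harvest at about 40 hours, immunoprecipitate from equal total protein and blot both. If SOBIR1 holds up, keep your design. A fall in SOBIR1 alone is selective, whereas a fall in both suggests generally poor expression.

After either fall, move to unsilenced plants. Pair SOBIR1 with untagged BAK1 D416N or C408Y, variants that interfere with normal BAK1 function, using wild-type BAK1 and a neutral construct as controls. Infiltrate each at an OD600 of 0.5, with the expression booster P19 at 1. At two days, measure phosphorylation per unit of immunoprecipitated receptor, and compare receptor amounts again. If those differ, try adjusting the inoculum first.

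Spend the sequencing budget on treatments with comparable SOBIR1 and different signalling.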